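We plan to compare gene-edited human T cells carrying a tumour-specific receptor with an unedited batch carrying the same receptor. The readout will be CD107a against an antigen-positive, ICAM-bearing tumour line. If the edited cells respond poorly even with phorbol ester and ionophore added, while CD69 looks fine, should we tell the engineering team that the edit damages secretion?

Not on that evidence. Cultured mouse killers given such drugs express CD69 well but still need antigen and LFA-1 for strong degranulation, and yours may too. Outcomes vary by lab, so test unedited cells with drugs alone and with drugs plus tumour.

If drugs suffice, a granule fault is favoured. If tumour adds much more, poor attachment, faulty local signalling and defective secretion all remain candidates, with attachment the one to try first. Measure the fraction of T cells in two-colour conjugates, and report a contact defect if editing lowers it.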